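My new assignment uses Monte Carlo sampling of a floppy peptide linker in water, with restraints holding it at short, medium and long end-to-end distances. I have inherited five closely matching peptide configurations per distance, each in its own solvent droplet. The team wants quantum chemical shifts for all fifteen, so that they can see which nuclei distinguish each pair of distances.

I will replace every droplet with continuum water before calculating shieldings. Monte Carlo configurations freeze arbitrary solvent positions just as dynamics frames do, and with five per distance, the added variation could drown most contrasts. A uniform continuum error drops out of each comparison.

For each nucleus and pair of distances, I will require |mean_A − mean_B| / √[(s_A² + s_B²)/2] > 3.29, with s the within-distance standard deviation. Other groups have had mixed outcomes, so I will check s on a small subset with the droplets retained.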